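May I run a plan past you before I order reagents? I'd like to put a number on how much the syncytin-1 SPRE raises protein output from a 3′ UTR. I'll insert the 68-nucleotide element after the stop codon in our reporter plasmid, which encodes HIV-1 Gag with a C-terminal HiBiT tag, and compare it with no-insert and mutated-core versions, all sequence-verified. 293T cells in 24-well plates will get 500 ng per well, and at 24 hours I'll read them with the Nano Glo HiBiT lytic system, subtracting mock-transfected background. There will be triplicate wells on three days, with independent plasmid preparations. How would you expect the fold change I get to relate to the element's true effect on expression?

Picture your transcript just after it is made. Assuming native gag sequence and no Rev, it is A-rich and full of inhibitory elements, so it lingers in the nucleus, decays quickly and yields little protein. An element that relieves any of those obstacles has enormous room to help. An ordinary message that is already stable and readily exported may gain almost nothing. As a rough illustration, raising productive transcripts from 2% to 20% gives tenfold, whereas a message starting at 80% can gain only 1.25-fold at that step. Your mutated core establishes sequence specificity but shares the same handicap.

Once translated, some Gag buds into the medium, taking HiBiT with it. That could trim the ratio if you aspirate, but adding lytic reagent to cells and medium together recovers it.

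I would expect a real, reproducible increase that is valid for this Gag reporter but substantially overstates the effect on a well-expressed gene, and need not match the effect on syncytin-1. If your Gag is codon-optimised, expect a much smaller increase, possibly none. Before ordering, add the same three UTR variants on an efficient reporter such as NanoLuc. If the native role is what matters, compare intact and mutated SPRE in syncytin-1 with its own UTR, and report each fold change with its coding sequence.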